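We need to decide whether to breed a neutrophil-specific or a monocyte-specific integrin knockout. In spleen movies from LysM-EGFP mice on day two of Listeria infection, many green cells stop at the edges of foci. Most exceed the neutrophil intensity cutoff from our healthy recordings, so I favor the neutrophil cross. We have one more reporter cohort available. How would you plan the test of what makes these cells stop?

Neutrophils and inflammatory monocytes carry similar levels of LysM-EGFP once splenic Listeria infection is established. Your arrested cells could therefore be either type, and you should identify them before choosing a cross.

Use part of the cohort for cytometry, matching the movies' dose and day and including uninfected controls at unchanged settings. Split CD11b-positive cells into Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes, and only then overlay their EGFP histograms. Expect a severalfold ratio of medians in controls and a ratio approaching one after infection. That expectation rests on limited evidence, so let your measurements decide.

Compare each population with its own baseline too. Brighter monocytes would have inflated your neutrophil calls, whereas dimmer neutrophils would have been missed.

If the peaks largely overlap, describe the existing result as myelomonocytic cell arrest. Image the remaining mice with an independent subset label, or after a depletion whose selectivity you have confirmed with surface markers. Then breed the knockout for whichever population actually stops, allowing that both may.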